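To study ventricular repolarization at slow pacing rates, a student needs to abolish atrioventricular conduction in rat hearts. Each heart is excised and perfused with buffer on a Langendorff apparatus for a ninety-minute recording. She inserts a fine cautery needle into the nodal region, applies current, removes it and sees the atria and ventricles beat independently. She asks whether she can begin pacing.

Rejecting her needle would mistake this for survival surgery. Energized needles stick, withdrawal tears muscle, and a living rat then bleeds out. That sequence is the reason for resting a blunt 0.8 mm tip on the surface, although laboratories report mixed outcomes. Her heart is isolated and supplied with buffer, so there is no blood volume to lose and the sequence breaks. She should keep the needle, verify stable perfusion and dissociation, and start pacing. Checking dissociation again at the end will show whether the block held.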